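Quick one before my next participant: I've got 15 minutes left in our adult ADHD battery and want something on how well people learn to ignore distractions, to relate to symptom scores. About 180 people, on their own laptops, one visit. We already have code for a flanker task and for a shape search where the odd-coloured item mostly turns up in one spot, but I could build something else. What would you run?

I'd run the shape search, since it measures learning where to ignore, whereas flanker mainly measures response conflict. The catch is that individual learning scores are often unreliable, and 180 people only gives good power for observed correlations around .2.

Use all 15 minutes: brief practice, then about 360 trials, with a distractor on two thirds and 65% of those at one location. Keep that location and the sequence identical for everyone, and scale displays with a credit card check. Fit a trial-level mixed model of log RT with correlated random slopes, including distractor-absent trials. Report the symptom association with and without adjusting for capture (rare-location minus distractor-absent RT), since more distractible people have more to suppress and can look like better learners.

Pilot it first rather than adding it for your next participant. Check split-half reliability with and without bivariate outliers, as a few extreme people can inflate it. If that's poor, keep it exploratory, or use a sustained attention task's RT variability if predicting symptoms matters more than learning.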